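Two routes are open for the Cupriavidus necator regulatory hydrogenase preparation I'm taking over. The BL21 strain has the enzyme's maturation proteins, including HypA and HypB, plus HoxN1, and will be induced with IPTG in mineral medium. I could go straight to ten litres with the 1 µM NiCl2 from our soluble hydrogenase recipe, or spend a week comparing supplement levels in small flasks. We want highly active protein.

The quick route carries an optimum over from a relative. Such numbers belong to the whole process, since medium, uptake and assembly all stand between what's added and what's used.

For the autoinduced soluble enzyme, 1 µM nickel can be plenty and 25–100 µM can be counterproductive. Mine, however, can gain activity up to 100 µM even with a permease, a difference that remains unexplained. I could harvest ten litres of underactive protein and mistake that for the enzyme's limit.

I'll spend the week. Evidence for 100 µM is thin and labs' results conflict, so that figure needs checking too. Triplicate flasks will get 0, 0.3, 1, 5, 25, 100 or 500 µM, with poorer growth expected at the last. I'll measure growth and specific activity, then scale up with the least nickel that gives the highest activity.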